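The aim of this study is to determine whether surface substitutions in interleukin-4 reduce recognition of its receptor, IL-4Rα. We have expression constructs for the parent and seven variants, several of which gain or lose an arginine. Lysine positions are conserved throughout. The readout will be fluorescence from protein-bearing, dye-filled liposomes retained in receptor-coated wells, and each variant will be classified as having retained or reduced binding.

A conventional analysis would compare signals after identical EDC/sulfo-NHS reactions, which confounds binding with attachment. Conserved lysines do not prevent this, because other substitutions can silence a functional protein's conjugate, probably through poorer loading or a hidden binding face.

Our primary comparison will therefore use one defined attachment point. All eight proteins will carry the same terminal Avi-tag, remote from the receptor interface. After BirA treatment and biotin removal, only preparations showing a near-complete neutravidin gel shift will be loaded onto a shared lot of streptavidin liposomes. Titrations beginning around 1–4 nM protein at 1 µM lipid will establish a common molar loading that does not exceed the peak.

The endpoint will be (variant signal on receptor − variant signal on blocker) divided by the same difference for the parent. It will be interpreted as relative multivalent binding.

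Signals from directly coupled material will not determine any classification. How often that chemistry misleads is unknown, so disagreements between formats, and any claim of altered affinity, will be resolved by SPR with free protein.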